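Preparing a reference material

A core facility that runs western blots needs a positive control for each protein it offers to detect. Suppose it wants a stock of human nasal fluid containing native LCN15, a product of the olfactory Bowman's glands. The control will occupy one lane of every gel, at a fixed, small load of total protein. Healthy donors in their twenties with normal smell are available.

The best stock is the one with the most LCN15 in each microgram of protein. In younger donors who smell normally, head-down lavage exceeds an olfactory cleft sponge on this measure by a factor of about ten. Sponge fluid appears the better material on a protein assay, being roughly sixteenfold more concentrated, but its LCN15 is usually invisible at a loading that gives a distinct band from most lavages.

To prepare the stock, have each donor kneel and lower their face until the forehead rests on the floor. Instil 1 mL of 37 °C saline into one nostril, allow 1 minute, and gather the outflow as the donor rises. Snap-freeze it in liquid nitrogen for storage at −80 °C.

Blot a portion from each donor separately, using 1.82 µg of protein per lane. This screening is worthwhile because levels differ greatly between healthy individuals, and now and then a sample lacks a clear band. Pool the lavages with strong bands and freeze single-use aliquots as the facility's control.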